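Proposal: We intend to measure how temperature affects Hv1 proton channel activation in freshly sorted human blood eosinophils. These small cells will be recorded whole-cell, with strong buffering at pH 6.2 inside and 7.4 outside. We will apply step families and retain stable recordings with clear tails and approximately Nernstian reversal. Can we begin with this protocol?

Review: Any pass-or-fail filter raises the question of whether true positives can miss it. Screening for extra CRY1 protein, for example, can discard engineered clones in which that repressor works well.

For a reversal filter to do such damage, real tails must be small beside the leak. That happens in monocytic suppressor cells from mouse tumors, whose currents often stay below 100 pA and call for leak-corrected ramps with pH and blocker checks.

Your cells are small too, but they are eosinophils, a classic preparation with exceptionally dense proton currents. They support step families and give readily measured tails, so the filter asks for something they can deliver. Steps are also the right way to resolve activation kinetics. Begin as proposed, fitting activation at each temperature and keeping the reversal requirement.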